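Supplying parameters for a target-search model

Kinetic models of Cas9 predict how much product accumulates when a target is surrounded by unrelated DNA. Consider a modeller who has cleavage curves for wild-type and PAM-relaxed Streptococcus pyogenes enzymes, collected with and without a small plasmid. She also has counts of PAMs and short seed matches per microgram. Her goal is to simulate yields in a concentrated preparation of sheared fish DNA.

Each background requires its own calibration, because similar site counts do not ensure similar inhibition. Relative to an equal mass of plasmid, sheared genomic DNA can sharply reduce wild-type yield with little further slowing of the fast phase, and can abolish detectable cleavage by relaxed variants.

Collect a separate dose series for each DNA. Fit the fraction of total target cut to Y = A(1 − exp(−kt)), adding a second phase if resolved, and give the model both amplitudes and rates. The mechanism remains unsettled, so predictions for intact DNA or chromatin need fresh measurements.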